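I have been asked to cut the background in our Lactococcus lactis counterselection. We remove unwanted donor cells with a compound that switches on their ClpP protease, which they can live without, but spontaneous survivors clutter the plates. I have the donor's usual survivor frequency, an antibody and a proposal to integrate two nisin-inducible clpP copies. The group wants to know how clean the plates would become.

ClpP works as two stacked rings, and all three genes would feed one subunit pool. An ordinary missense subunit that enters a ring but prevents stacking could take good subunits out of service. One mutation might therefore still suffice, and cubing our survivor frequency would promise far too much.

I will forecast background as donors plated times the present frequency. If that is 10⁻⁶, then 10⁸ donors leave about 100 colonies. Evidence for this behavior is slim and comes from another species, so I will plate independent cultures of both donors at 10⁷ to 10⁸ cells per plate.

I also need each locus's share during killing, because the compound might drive native expression far above the inserts. That means blotting both donors with nisin, compound, both and neither. Then I will measure survivors' resistance and sequence every copy with its promoter, provisionally expecting the strongest resistance from the most expressed locus.

Greater sensitivity would only tell me that the inserts work. Unless the survivor frequency falls, I will recommend rethinking the proposal.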